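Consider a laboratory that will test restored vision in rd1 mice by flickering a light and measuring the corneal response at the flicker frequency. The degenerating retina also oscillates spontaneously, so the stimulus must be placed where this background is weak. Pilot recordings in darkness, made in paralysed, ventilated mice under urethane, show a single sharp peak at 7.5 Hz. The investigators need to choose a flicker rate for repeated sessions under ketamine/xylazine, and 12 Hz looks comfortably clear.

Repeat the pilot under ketamine/xylazine (87.5 and 10 mg/kg intraperitoneally), without benzodiazepines, before choosing. Urethane slows the rd1 rhythm to 7-8 Hz and narrows it to about 1 Hz. Under ketamine/xylazine, even with paralysis and ventilation, it lies at 10-15 Hz, consistent with isolated retina, and is about 5 Hz wide at half maximum. A 12 Hz stimulus would therefore land inside it, and spontaneous activity could pass for restored vision. Place the flicker well outside the remeasured band. Evidence for these figures is limited, so check each animal's dark spectrum.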